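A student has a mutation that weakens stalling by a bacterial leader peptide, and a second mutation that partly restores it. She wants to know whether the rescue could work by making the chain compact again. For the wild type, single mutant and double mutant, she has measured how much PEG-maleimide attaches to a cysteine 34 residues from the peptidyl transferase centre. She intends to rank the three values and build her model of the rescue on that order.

A band shifts when bulky PEG reaches a cysteine, which the tunnel largely prevents. Compact chains fit more residues into the tunnel, so their cysteines emerge later.

**Question 1. Why can't her ranking support a model?**

Even emerged cysteines label incompletely, reaching a plateau peculiar to each construct. An extended chain may level off at only half the value of a compact one. Shielding by structure outside the tunnel might explain this, but that is untested. Position 34 could already be exposed, so the lowest value could belong to either an extended or a compact chain. So far she can report only accessibility.

**Question 2. What should she measure and calculate?**

She should place single cysteines at about 20, 25, 30, 35, 40 and 45 residues in all three backgrounds, widening the range until each shows a floor and a plateau. She labels isolated complexes identically, using 1 mM of 5 kDa PEG-maleimide for two hours on ice, then quenches and precipitates the peptidyl-tRNA. Background-corrected bands give f = shifted/(shifted + unshifted).

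The decisive step is to divide f by that construct's own plateau and record the interval where the ratio crosses one half. A more distant crossing means greater compaction.

She calibrates with compact and extended references. The latter can end just before the arrest motif is complete, held on mRNA without a stop codon, provided the full motif held that way keeps its boundary. Protected cysteines should also gain label after RNase release, although perhaps only about half the chains will shift.

**Question 3. What outcome would support her idea?**

The boundary should move inward in the single mutant and back outward in the double mutant, whatever their plateau heights. That would indicate restored compaction, without distinguishing a local helix from diffuse tightening. She must compare it with separately measured arrest, because extended chains can stall and recompacted chains need not stall fully.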